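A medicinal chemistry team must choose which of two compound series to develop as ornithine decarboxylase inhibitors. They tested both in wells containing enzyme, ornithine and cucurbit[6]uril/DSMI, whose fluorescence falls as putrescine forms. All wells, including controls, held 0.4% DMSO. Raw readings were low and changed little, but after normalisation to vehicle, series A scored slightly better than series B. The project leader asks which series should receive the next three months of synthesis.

**1. Do these scores justify choosing series A?**

They justify neither series. DMSO takes the dye's place in cucurbit[6]uril, leaving a signal fraction of about 1/(1 + DMSO%/0.056). At 0.4%, only around an eighth survives, so active and inhibited reactions look much alike. Normalising to vehicle rescales that remnant along with its noise.

**2. How should the team obtain a usable ranking?**

They should retest with no more than about 0.005% DMSO in the detection well. Water-soluble compounds can come from aqueous stocks. Otherwise, they should incubate without reporter, transfer timed aliquots into it at a dilution of at least 0.4/0.005, or 80-fold, and read promptly. Standards with matched ornithine and solvent will show whether enough product remains. Adding substrate to compensate makes competitive inhibitors seem weaker.

**3. What must hold before synthesis is committed?**

The solvent limit has thin support, so their own DMSO titration should confirm that brightness and the putrescine response are preserved. Each compound also needs testing without enzyme, because a series that binds the host could be misranked.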